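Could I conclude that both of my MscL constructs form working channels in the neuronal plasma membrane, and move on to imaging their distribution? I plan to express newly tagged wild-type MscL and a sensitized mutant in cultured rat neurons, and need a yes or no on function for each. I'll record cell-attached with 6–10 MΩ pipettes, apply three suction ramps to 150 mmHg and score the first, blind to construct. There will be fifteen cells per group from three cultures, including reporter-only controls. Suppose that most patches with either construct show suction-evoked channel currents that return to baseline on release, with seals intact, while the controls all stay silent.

Newly made MscL can remain in the endoplasmic reticulum, aggregate, be degraded or reach the cell surface. A cell-attached pipette records current across the patch of plasma membrane under its tip, so channels held inside the cell would not supply the signal. A large internal pool could coexist with your result, but it would not undo a yes on surface function, and its extent is a matter for the imaging.

Once at the surface, the channel needs enough tension to open. Narrow pipettes and variable patch shape could leave wild-type MscL below its high threshold even at 150 mmHg. That would complicate a negative result, but responses in most patches with each construct remove the concern. Suction can also pull membrane away from the cytoskeleton and alter later responses. Scoring the first ramp limits that history, and you are not claiming a threshold for undisturbed membrane.

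The current could in principle take another route, through a failing seal or an endogenous mechanosensitive channel. Channel currents that return to baseline with the seal intact argue against rupture, and reversible leaks or native channels should also appear in reporter-only cells under the same ramps. Fifteen silent controls across three cultures, scored blind, make both explanations poor. Expression of each construct would have to induce some otherwise absent mechanosensitive conductance, which is much less plausible than MscL itself opening. The tag could have prevented assembly or gating, but that would have produced silence, and nothing described suggests that it is being removed.

On those results, you can conclude that both constructs produce functional, mechanically gated channels in the neuronal plasma membrane. Go ahead and image their distribution.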